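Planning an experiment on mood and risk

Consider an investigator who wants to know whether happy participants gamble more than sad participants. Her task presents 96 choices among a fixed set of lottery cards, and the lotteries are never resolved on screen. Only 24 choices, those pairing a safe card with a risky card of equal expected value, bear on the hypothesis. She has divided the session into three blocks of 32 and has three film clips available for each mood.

The customary design places a clip and eight critical choices in each block. Its flaw is the assumption that refreshing a mood also refreshes its behavioral effect. Ratings can respond to every clip while the groups' choices converge.

Suppose each block retains a fraction λ of the previous block's effect. Three equal shares then preserve R = (1 + λ + λ²)/3 of the initial difference, and the necessary sample grows by about 1/R². If the effect halves each time, R is 0.58 and recruitment must nearly triple.

The investigator should therefore schedule all 24 critical choices in the opening block, postpone everything except necessary fillers, and declare that block's group contrast as primary in advance. Any plan to lengthen the block should be piloted, since the effect might also wane within it.

The rate of decline is poorly established, and the advantage of this schedule is calculated rather than directly tested. Pilot plots of choice differences by block provide a local check. An even distribution remains appropriate when those differences are stable, or when their time course is the research question.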